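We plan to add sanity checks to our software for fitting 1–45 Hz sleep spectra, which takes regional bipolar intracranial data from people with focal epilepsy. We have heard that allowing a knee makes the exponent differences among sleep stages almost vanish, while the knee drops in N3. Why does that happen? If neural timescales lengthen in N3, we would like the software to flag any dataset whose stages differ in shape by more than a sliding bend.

The geometry is understood: a line fitted across a bend steepens as the bend moves lower, even with a constant underlying exponent. Why the fitted knee drops is unsettled. A changed timescale is possible, but extra slow-wave power or a steeper lower slope could also pull it down.

1. Simulate log10 P(f) = b − log10(k + f^χ), holding χ constant and lowering k. Require recovery of χ and knee frequency, k^(1/χ), because here the truth is known.
2. Refit with k set to zero. Require the exponent to rise as the simulated knee falls, which tests the geometry.
3. On pooled reference recordings, expect the lowest knee in N3 and distinct straight-line exponents in N2, N3 and REM. Let nearly equal knee-model exponents pass, since correct code produces them.
4. Print knee frequency with both exponents, so that users compare stages by the knee and can see what each model gives.
5. Leave out the proposed flag. The slope below the knee also varies by stage, so valid data would trigger it. Apply the sliding-bend requirement only to simulations.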